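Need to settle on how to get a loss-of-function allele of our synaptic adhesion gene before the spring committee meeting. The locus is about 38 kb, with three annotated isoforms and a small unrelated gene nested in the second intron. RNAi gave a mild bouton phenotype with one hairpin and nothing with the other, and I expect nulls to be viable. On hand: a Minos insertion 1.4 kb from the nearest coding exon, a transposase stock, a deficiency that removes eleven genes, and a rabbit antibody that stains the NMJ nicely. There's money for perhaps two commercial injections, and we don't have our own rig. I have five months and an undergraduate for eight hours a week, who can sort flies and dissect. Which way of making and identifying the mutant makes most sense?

I would use CRISPR with a commercial injection, replacing an early coding exon shared by all three isoforms with 3xP3-DsRed. Your undergraduate can then find mutants by eye fluorescence. Minos excision is a poor bet, since deletions reaching 1.4 kb are rare in a normal background.

Use two guides in pCFD4 or pCFD5 and a donor with roughly 1 kb homology arms, injected into about 200 to 300 nos-Cas9 embryos, with Cas9 on a different chromosome from your gene. Sequence the targets in that strain first, and make sure the donor cannot be cut. Design the deletion to disrupt the reading frame and stay clear of the nested gene.

Allow a month for cloning, two for injection and screening, and one for balancing and validation, leaving one for boutons. Keep two or three lines from independent founders, confirm both junctions by PCR, and check for lost NMJ staining. Score boutons over the deficiency to avoid homozygous background mutations, and check the nested gene's expression.

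Reserve the second injection for a retry. If donor cloning stalls, inject guides alone and screen by PCR and staining. If you fall back on Minos excision, stain each line over the deficiency before discarding any, since a line with a normal-sized PCR product can still lack protein through a lesion elsewhere in the gene. Before ordering, check FlyBase for a CRIMIC or MiMIC gene trap or an existing knockout guide stock, as either could give you an allele without injection.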